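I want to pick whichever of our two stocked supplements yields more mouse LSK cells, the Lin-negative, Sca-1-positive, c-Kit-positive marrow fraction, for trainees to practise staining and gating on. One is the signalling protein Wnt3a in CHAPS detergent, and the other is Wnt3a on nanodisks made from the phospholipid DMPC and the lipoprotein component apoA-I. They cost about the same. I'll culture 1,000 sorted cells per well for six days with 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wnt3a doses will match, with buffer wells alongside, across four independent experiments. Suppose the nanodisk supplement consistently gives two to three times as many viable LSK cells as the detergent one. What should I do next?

The two supplements bring different passengers into the well. CHAPS keeps the greasy Wnt3a protein soluble in the stock, but once diluted it may let the protein aggregate, and residual detergent may stress the cells. That could explain some of the gap, and your buffer wells may hint at it. It would still be a real drawback of the product you would be using, so it doesn't make the comparison unfair.

The nanodisks bring DMPC and apoA-I, which can exchange lipids with serum and draw cholesterol from cell membranes. They could therefore affect growth independently of Wnt3a. Empty disks would be needed if you wanted to credit the gain to Wnt signalling, but you are choosing between two complete supplements, and the result of that control wouldn't change which one you take from the freezer. Likewise, half-medium changes may leave different amounts of active protein or remove a few loose cells, but both arms get the same handling that your routine cultures will.

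Then there is what ends up in the gate. Sca-1 can rise in culture, so some cells scored as LSK may be ordinary progenitors with little ability to repopulate marrow. That would matter for transplantation. Your trainees, though, need living cells that lack lineage markers and stain for Sca-1 and c-Kit, which is exactly what you are counting. Because you are comparing numbers of viable LSK cells from equal starting inputs, a higher percentage in a dying culture won't mislead you either.

Chance is an unlikely explanation for a consistent twofold to threefold advantage across four independent experiments, especially when a wrong choice would cost so little. At about the same price, that advantage also makes each practice sample cheaper to produce.

Choose the nanodisk supplement and start growing cells for the trainees under the conditions you tested. With that result, I would be confident it is the better choice for your purpose, and you need no further experiments to justify it.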